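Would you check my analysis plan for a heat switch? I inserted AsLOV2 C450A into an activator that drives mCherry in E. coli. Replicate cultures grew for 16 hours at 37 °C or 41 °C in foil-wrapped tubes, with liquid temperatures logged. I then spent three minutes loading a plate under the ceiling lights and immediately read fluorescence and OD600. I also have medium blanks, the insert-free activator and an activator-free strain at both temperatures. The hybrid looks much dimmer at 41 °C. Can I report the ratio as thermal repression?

Yes, the ordinary ratio is appropriate, provided the controls behave.

Light becomes a concern for C450A when cultures are illuminated for hours. An overnight exposure to blue light at around 6 W/m² can turn a dark-active hybrid off, lowering the 37 °C reference and concealing the effect of heat. Your tubes were wrapped throughout growth. Their only exposure was three minutes of room light, which should have little effect on C450A and came after the mCherry had accumulated. You need no light correction or repeat run.

1. Subtract the medium blank from each fluorescence and OD600 reading.
2. Divide corrected fluorescence by corrected OD600 for each culture, so that poorer growth at 41 °C is not counted as repression.
3. Average the biological replicates for each strain and temperature, and calculate their spread.
4. Calculate fold repression as the hybrid's mean at 37 °C divided by its mean at 41 °C.
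5. Calculate the same ratio for the insert-free activator. This is the most important check, because it shows how heat affects the activator, reporter and cells without the insertion. Its output should stay high at both temperatures.
6. Compare the warm hybrid with the activator-free strain. If they are indistinguishable, say that output fell to background and that the assay limits the ratio you can resolve.
7. Report both ratios with their uncertainty, the logged temperatures and the 16 hours of growth in darkness.

If the hybrid drops toward background while the insert-free activator remains bright, you can attribute the difference to thermal switching conferred by the insertion.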